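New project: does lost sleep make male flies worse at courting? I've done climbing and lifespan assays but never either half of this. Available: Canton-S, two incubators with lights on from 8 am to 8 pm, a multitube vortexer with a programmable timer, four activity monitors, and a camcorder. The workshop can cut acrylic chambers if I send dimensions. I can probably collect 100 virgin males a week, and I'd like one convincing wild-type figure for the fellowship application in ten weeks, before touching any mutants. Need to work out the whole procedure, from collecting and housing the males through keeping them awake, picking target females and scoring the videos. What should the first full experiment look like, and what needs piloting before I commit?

I'd compare males shaken for 16 hours with undisturbed siblings, filmed together. A single 12-hour night ending at lights-on tends to leave courtship nearly intact. Pilot first, because the best schedule may vary with strain and setup, and vigorous Canton-S courtship can mask the effect.

1. Collect males within six hours of eclosion and house them singly at 25°C for four to six days. Avoid CO2 for the last two days.
2. Load them into monitor tubes with sucrose agar, allowing a day to settle and a day for baseline sleep (inactivity lasting at least five minutes).
3. Shake from 8 pm to noon, in random pulses totaling about 15 seconds per minute. Keep controls in the other incubator, away from vibration, and swap incubators between runs.
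4. Order chambers 10 mm across and 3 mm deep, with clear lids and sliding dividers.
5. Use four-day-old virgin females, decapitated about 30 minutes beforehand, so that mating doesn't cut trials short.
6. Aspirate males in, allow five minutes to settle, and film for ten at 25°C and about 50% humidity. Film both groups together, about 30 minutes after shaking, staggering removal from the vortexer.
7. Score blind in BORIS. Make courtship index (the fraction of time spent orienting, following, singing, licking or attempting copulation) your primary measure, and record latency and walking too.

Spend weeks one and two expanding stocks and checking that the camcorder resolves wing extension and rested males court reliably, ideally with an index of 0.5 to 0.8. In weeks three and four, find the gentlest shaking that removes about 90% of sleep, and check that courtship drops while males still walk. Confirm rebound sleep in separate males, since shaking can create false beam crossings. Also try intact females, which are better if decapitated ones attract little courtship or you want mating success.

Then do four weekly runs of about 20 males per group, leaving two weeks spare. To control for mechanical stress, use another night each week to shake males from 4 am to noon at 30 seconds per minute, with their own unshaken controls. They get the same total shaking but lose less sleep, so better courtship implicates sleep loss. As numbers permit, add a 16-hour group allowed a day's recovery, to show reversibility. Plot sleep traces beside individual courtship scores, and include run in the analysis.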